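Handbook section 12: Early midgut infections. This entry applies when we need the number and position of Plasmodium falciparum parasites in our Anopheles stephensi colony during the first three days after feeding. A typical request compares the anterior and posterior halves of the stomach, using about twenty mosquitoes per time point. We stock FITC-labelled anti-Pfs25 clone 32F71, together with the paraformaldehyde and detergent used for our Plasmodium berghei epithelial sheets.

These counts arise when antibody binds Pfs25 on the parasite surface, so they depend on the epitope surviving preparation. Paraformaldehyde apparently abolishes 32F71 staining of ookinetes, making the rodent protocol unsuitable.

1. Compare unfixed and fixed portions of known positive bloodmeal material before adopting any fixation. Include uninfected controls, remembering that they reveal only background.
2. At 56–62 hours, stain intact, unfixed guts in PBS. Omit detergent because the target is exposed. Titrate the antibody, starting with 30 minutes at room temperature.
3. Wash, mount with the anterior end identified and image promptly within containment. Map the round, green-rimmed basal oocysts.
4. For invading ookinetes, cut complete, oriented 2 µm series at 28–32 hours and stain with Giemsa, which needs no epitope. Track parasites between sections to prevent double counting.
5. For bloodmeal stages only, fix air-dried homogenate in ice-cold acetone for two minutes. Binding survives, but position is lost.
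6. Count oocysts in cohort mates on day 10. Heavy infection following blank preparations exposes failed detection.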